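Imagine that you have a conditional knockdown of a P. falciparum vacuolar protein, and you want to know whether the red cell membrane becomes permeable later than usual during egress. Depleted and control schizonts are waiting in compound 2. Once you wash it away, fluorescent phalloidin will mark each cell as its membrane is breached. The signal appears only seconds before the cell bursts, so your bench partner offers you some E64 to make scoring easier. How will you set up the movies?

Save that tube for a separate dish. We like to picture E64 as a gate at the end of egress, with everything upstream running normally. But a step can still happen and yet happen late. Under E64, vacuole rupture and poration can take about twice as long from washout, with much more scatter.

You might say that both lines would get the same treatment. Suppose, though, that your protein works through a protease that E64 inhibits. You would have suppressed the very difference you came to measure.

So give both lines the same four to six hours in 1 µM compound 2, wash into 37°C medium with phalloidin alone, and start the clock. Be filming by 4.5 minutes, run a pilot to about 30, and choose your window from that. If poration is too brief to catch, report host rupture as its upper bound.

Your E64 dish then tells you whether poration happens at all. Laboratories disagree about the delay, and evidence for hidden phenotypes is thin, so compare both conditions yourself across independent experiments.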